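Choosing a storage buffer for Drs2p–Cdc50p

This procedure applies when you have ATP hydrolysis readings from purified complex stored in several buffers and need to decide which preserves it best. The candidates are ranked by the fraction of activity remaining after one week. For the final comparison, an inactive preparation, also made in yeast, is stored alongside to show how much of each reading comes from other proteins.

1. Use the dephosphorylation mutant E342Q, because it purifies with Cdc50p at wild-type levels. The obvious choice, D560N at the phosphorylation site, severely lowers expression of both subunits. It also depletes accompanying contaminants, whose decay you could then mistake for the flippase's.

2. Blot equal membrane protein from small parallel cultures for both subunits, since purification cannot repair poor expression.

3. Compare pilot eluates by equal culture volume against diluted wild type, since equal ATPase loading hides losses.

4. Divide the usual culture volume by r, the mutant-to-wild-type ratio of yields per litre. Measure r yourself, as the evidence gives no fold value. Change mutants if the volume is unmanageable.

5. Assay in phosphatidylserine with and without phosphatidylinositol-4-phosphate, because the difference represents the complex. Compare backgrounds per volume of identically prepared eluate, as concentrating can inflate them about 1/r-fold.

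6. Require normal subunit amounts, similar background, no stimulation and no rescue of a deletion strain, which together validate the control.

7. Rank buffers by the fraction of wild-type lipid-stimulated activity retained.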